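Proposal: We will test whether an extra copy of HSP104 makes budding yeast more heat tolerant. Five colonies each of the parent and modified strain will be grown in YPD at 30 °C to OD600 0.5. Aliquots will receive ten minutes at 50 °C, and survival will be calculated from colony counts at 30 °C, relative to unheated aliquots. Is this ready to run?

Review: I paused over the direct move from one condition into another, since cells bring their earlier physiology into a test. In comparisons of sustained growth at 40 °C, a benefit can stay invisible for two days, possibly because both strains still use components made at 30 °C. Such work needs about seven daily passages.

That difficulty arises only when the state of interest is one reached through generations of growth in the heat. Ten minutes at 50 °C allows no growth, and the protection that cells already possess is what you mean to measure. Run the single exposure as written, and compare surviving fractions across the five cultures per strain.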